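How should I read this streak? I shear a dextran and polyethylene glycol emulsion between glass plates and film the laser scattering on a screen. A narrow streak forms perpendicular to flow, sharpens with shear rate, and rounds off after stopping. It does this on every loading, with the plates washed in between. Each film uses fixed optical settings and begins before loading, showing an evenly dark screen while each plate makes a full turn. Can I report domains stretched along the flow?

Yes, that is the reasonable reading. Such a streak is doubtful when the glass or optics could be producing it. That kind appears without any sample, sometimes only at certain plate angles, because rotation brings different patches of glass into the beam. Your films already cover a full turn of both empty plates at the measurement settings, and the screen stays dark. Your streak also returns after washing and reloading and follows the deformation, so analyze it as sample scattering and leave it unmasked.

Convert distance r from the beam center to q = (4π/λ)sin(θ/2), where θ = arctan(r/L), L is the sample-to-screen distance, and λ is the laser wavelength. Choose one q band outside the beam stop, plot intensity against azimuth, and compare peak positions and widths across shear rates. An elongated object spreads light most widely across its short dimension, so peaks at 90° and 270° to flow indicate elongation along flow.

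Word the conclusion in terms of micron-scale domains. A claim about the orientation of the polymer chains would need separate evidence.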